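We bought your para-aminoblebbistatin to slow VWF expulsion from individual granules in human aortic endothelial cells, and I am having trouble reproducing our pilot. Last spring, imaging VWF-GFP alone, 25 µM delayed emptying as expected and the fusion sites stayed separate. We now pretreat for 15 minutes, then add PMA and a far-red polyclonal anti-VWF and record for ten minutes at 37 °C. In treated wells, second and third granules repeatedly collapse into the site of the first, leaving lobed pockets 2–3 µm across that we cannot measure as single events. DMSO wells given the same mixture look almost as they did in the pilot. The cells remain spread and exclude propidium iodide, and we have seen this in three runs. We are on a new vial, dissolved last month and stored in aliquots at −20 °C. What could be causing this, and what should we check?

The likeliest cause is the polyclonal anti-VWF acting together with the inhibitor. Antibody can crosslink VWF at the pore, and with myosin II inhibited, the cargo stays trapped. This may stall membrane retrieval, leaving fusion machinery on the opened granule so that neighbours fuse into it. Slow emptying alone need not cause merging, and DMSO cells can still force their contents out, so neither your pilot nor those wells clear the antibody.

To confirm this in your cells, use the new vial to compare DMSO and 25 µM inhibitor with and without antibody, adding a nonimmune IgG control. If the pockets need anti-VWF, return to VWF-GFP alone and stain after fixation. For a live label, try a dilute monovalent Fab, checking in inhibitor-treated wells that emptying times are unchanged and sites stay separate.

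If pockets persist without antibody, match the pilot's pretreatment, stimulus and illumination, check the stock for precipitate, and titrate a fresh aliquot from 10 to 25 µM. Should the pilot still not reproduce, send us both lot numbers.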